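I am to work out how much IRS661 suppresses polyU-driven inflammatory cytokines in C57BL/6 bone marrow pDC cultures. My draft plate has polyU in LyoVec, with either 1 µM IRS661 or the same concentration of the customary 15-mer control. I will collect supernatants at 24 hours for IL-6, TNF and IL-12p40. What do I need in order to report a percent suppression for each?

Percent suppression depends as much on the control well as on the inhibitor well, and the 15-mer is a stimulus in these cultures. At 1 µM it induces plenty of IL-6 and some IFN-α without agonist, and it raises the IL-6 response to polyU. Dividing by that value would flatter IRS661. PolyU-driven IFN-α wouldn't warn me, since it scarcely changes at this dose.

I'll start instead with a fully phosphorothioated IRS661 scramble at 1 µM. It leaves IL-6 and IFN-α alone in virus-stimulated 129S7 cultures, but I can't assume that carries over to C57BL/6 cells, polyU or unstimulated wells.

My first plate will therefore compare vehicle, 15-mer and scramble, each with and without polyU, with LyoVec in every well. At 24 hours I'll read my three cytokines plus IFN-α. If the scramble stimulates, I'll replace it. If it inhibits, I'll replace it or retest with both it and IRS661 at a lower dose. Only once it tracks vehicle on every readout will I calculate suppression as 100 × (1 − IRS661 response/scramble response).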